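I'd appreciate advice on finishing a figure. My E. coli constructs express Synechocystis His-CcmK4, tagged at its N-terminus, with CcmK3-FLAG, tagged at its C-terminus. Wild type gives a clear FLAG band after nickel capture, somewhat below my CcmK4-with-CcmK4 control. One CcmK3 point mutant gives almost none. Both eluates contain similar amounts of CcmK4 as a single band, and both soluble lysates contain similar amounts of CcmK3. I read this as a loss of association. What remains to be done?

Your reading is sound, and you can finish with these constructs. A faint band can mislead when this pair is tagged at the same end, or when CcmK4 carries a C-terminal tag and appears to undergo proteolysis. You have N-terminal His on CcmK4 and C-terminal FLAG on CcmK3, which is the arrangement that avoids those problems. Your clear wild-type band leaves room to see a decrease, so another tag screen is unnecessary.

Repeat the comparison from independent transformants, keeping induction and washing identical. Put wild type, mutant and the CcmK4 control on one membrane, and use an unsaturated exposure. Show the soluble inputs and the stained eluates beside it, because they establish that the partner was available and the bait was recovered. Wild type falling below the control is expected, as CcmK3 is a minority subunit in the eluate.

If the difference holds, state that the substitution reduces association with CcmK4 in E. coli. This experiment does not distinguish a lost contact from altered folding, or show what happens in native shells.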